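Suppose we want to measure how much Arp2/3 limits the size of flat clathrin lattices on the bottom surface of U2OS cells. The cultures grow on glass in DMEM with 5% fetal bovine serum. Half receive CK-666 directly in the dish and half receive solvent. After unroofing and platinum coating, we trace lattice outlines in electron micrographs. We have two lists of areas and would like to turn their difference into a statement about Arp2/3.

The telling detail is the 5% serum present during treatment. Anywhere from 2% to 10%, plenty of branched actin survives CK-666, perhaps because serum inactivates the compound or stimulates Arp2/3.

Consider what produces each traced area. The drug reduces branching, and the lattice responds to that loss. A treated dish thus supplies a mixture of lattices that lost their networks and lattices that kept them. In a simple model, the observed difference equals the full effect multiplied by the fraction of networks removed. Remove half and you see about half the effect. A small difference could mean either a minor role or weak inhibition, and the procedure follows from separating these.

1. The fraction removed must be high, so reduce serum to 0.1% in DMEM for about 18 hours. Follow with 4 hours of 200 µM CK-666 in L-15 with 0.1% serum, at 37°C without added CO₂. Use 4 µL of 100 mM stock per 2 mL.
2. Serum withdrawal adds a modest enlargement of its own, so cancel it with an identically starved 0.2% DMSO group. The drug effect is the treated value minus this control. Keep a 10% serum group to gauge starvation alone.
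3. Branches regrow within 30 seconds in warm, drug-free medium with serum, so go straight into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Sonicate for one second and fix immediately in 2% glutaraldehyde.
4. Removal cannot be assumed, because the serum effect is known only qualitatively and these times are simply working conditions. In every group's replicas, divide the lattices touching branched actin by all lattices scored. Ignore unbranched filaments, which persist.
5. Compare areas and shapes once controls show networks and most treated lattices lack them. Expect more and larger flat lattices and fewer curved ones. If networks are still widespread, an absent difference settles nothing.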